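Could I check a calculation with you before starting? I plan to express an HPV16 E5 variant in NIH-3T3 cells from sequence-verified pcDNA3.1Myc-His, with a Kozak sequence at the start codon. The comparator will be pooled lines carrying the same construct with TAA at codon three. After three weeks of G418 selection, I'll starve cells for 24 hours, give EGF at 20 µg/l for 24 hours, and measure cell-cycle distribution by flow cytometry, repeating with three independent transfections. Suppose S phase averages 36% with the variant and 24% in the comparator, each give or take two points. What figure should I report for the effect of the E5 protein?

A stop at codon three ends translation after two amino acids, so your comparator has the same vector, nearly the same transcript and the same G418 history, but lacks the protein. Pooling the lines averages out integration-site effects, and the independent transfections are your replicates.

Could ribosomes read through that single stop and make enough E5 to raise the comparator's S phase? TAA is the tightest of the three stop codons, and readthrough in mammalian cells is typically well below 1%, often roughly 0.1%. G418 does promote readthrough, but your selected cells make the phosphotransferase that inactivates it. To hide a meaningful part of the effect, a trace of E5 would have to act nearly as strongly as a dose roughly a hundred to a thousand times larger. That is implausible for a small membrane protein that acts by binding its partners, so I would treat the comparator as E5-negative.

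The calculation is therefore 36 minus 24. Report that the variant increases the S-phase fraction by 12 percentage points, which is 1.5-fold or a 50% relative increase, after 24 hours of EGF. Give both means and state that they come from three independent transfections. If your two points are standard deviations, the standard error of the difference is about 1.6 points, and the unpaired 95% confidence interval is roughly 7.5 to 16.5 points.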